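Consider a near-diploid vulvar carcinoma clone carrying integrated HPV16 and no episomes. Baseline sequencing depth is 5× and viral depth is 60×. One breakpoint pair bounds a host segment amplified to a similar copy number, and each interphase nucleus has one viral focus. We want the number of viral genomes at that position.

Viral reads come from A copies alternating with host DNA plus V copies in virus-only arrays, so A + V = 2 × 60 / 5 = 24. Nothing here establishes V = 0, because unamplified junctions get missed, foci merge and flank estimates are approximate. Cutting once per viral genome sends A into junction bands and V into 7.9 kb bands on a virus-probed Southern. If junction bands hold fraction f of the signal, A ≈ 24f. Verify with two-color fiber-FISH, counting the longest alternating runs and also scoring fibers without flank.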